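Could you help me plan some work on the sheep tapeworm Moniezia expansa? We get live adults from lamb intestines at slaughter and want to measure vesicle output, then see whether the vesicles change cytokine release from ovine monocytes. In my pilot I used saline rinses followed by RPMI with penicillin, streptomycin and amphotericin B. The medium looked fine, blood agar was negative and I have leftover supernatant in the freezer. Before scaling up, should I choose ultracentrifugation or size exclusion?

Use whichever you have, because the more important decision comes earlier. Intestinal worms may carry mycoplasma through rinsing and all three of your drugs. It seldom causes turbidity or visible growth on routine agar, and endotoxin kits cannot detect it. Either separation can collect it with the vesicles, adding to your counts and triggering TLR2 on your monocytes.

First, send the frozen supernatant for mycoplasma PCR. Until then, you cannot call the pilot clean.

Second, build ciprofloxacin into the washing. Add it at 10 µg/mL to 0.9% saline, along with penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. Move the worms through seven fresh baths at 37 °C, the first four lasting 15 minutes each and the remaining three an hour each.

Third, maintain that cover throughout culture. Use serum-free RPMI with 5 µg/mL ciprofloxacin, 100 U/mL penicillin, 100 µg/mL streptomycin and 0.625 µg/mL amphotericin B, and replace it daily.

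Fourth, give each day's collection its own mycoplasma assay and agar plate. A positive on either keeps it out of the pool.

Fifth, validate this before scaling up. The recipe was developed for Ascaris in one laboratory, and its influence on vesicles is not established. Divide your next batch into groups with and without ciprofloxacin, and compare mycoplasma results, movement and vesicle activity. Stop collecting before the worms slow or show necrosis. Ascaris allows about three days, but your tapeworms may differ. See that the separate days behave alike before merging them as a habit.

Finally, measure endotoxin in the vesicle stock, expecting some to remain. Exposure equals stock concentration times added volume divided by total well volume, so 10 µL in a 200 µL well gives one twentieth of the stock level. Include vesicle-only, vesicle-depleted and processed worm-free controls. Report output as particles, since up to about half may be something other than vesicles.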